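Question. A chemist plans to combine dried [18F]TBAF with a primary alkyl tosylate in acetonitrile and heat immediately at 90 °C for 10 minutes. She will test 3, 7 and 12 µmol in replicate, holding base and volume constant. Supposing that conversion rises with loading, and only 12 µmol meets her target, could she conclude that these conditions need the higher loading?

Model answer. A loading curve obtained by mixing everything at once can mislead if a mediator needs time with one reactant first. In copper-mediated labeling of aryl boronates, stirring copper with fluoride for 5 minutes at room temperature before adding precursor can roughly double low-loading conversion, probably through a copper–fluoride complex. Omitting that stage exaggerates the precursor requirement.

Such an effect requires a mediator, however, and this mixture has none. Fluoride displaces tosylate directly in one bimolecular step, so more precursor captures it faster. Her conclusion would be sound for these conditions. She should mix and heat as planned, and adopt 12 µmol.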